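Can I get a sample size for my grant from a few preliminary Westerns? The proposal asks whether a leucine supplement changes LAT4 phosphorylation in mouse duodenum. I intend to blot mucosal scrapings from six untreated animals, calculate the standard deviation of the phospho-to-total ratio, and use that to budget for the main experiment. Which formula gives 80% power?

**Best answer:** Band ratios reflect phosphorylation only if the protein survives collection, and LAT4 in scraped mucosa may not. Scraping probably lets digestive proteases into damaged cells, so your standard deviation could mostly describe degradation.

Base the estimate on isolated villi instead. Keep samples at 0–4°C with protease and phosphatase inhibitors. Wipe the opened duodenum gently, cut it up, and wash it vigorously three times in calcium- and magnesium-free PBS. Follow with a slow 30-minute rotation in PBS plus 2 mM EDTA. Replace the liquid with PBS, dislodge the villi by inversion, and rinse them before making membranes. This slower route still reveals phosphorylation changes.

There is no established figure for the loss from scraping, so you cannot correct for it afterwards. Verify that your first preparation gives full-length LAT4 with little fragmentation.

Then calculate (phospho-LAT4/actin)/(total LAT4/actin) per mouse. With standard deviation s and smallest worthwhile difference d, you need roughly 16s²/d² mice per group at two-sided 5% significance. Allow extra, since six animals estimate s imprecisely.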